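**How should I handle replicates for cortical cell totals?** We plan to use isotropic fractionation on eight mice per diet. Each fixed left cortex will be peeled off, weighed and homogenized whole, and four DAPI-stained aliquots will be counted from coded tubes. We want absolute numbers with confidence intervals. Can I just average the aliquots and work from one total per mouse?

**Best answer:** Observer bias is the usual objection to manual counts, but your coded tubes cover that.

An interval around an absolute number is only useful if the material reached the counting step, since replicates drawn afterwards all share any earlier loss. Cortex that is sectioned and divided into many areas can come out 25-30% low, probably because each fragment gives up a little during cutting and transfer. Those counts need calibrating against an unsectioned hemisphere.

That shortfall requires sectioning and subdivision, however, and your cortex enters the homogenizer in one piece. Yours is the very preparation that others calibrate against, so no correction applies. Average the four aliquots, multiply the concentration by the suspension volume, allowing for any dilution, and calculate your intervals with eight animals per diet.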